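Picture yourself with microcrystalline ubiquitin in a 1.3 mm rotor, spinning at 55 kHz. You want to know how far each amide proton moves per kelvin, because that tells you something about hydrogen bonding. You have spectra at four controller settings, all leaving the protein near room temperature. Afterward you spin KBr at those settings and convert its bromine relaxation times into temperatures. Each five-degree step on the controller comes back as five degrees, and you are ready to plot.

That agreement proves nothing, because the sample need not follow the controller. Up here, T1 barely responds to temperature. It can sit ten kelvin from the bromine shift reading and stretch your span by half, flattening your slopes by a third. So measure the shift too, at −0.025 ppm per kelvin. Then spin sealed methanol identically: its peak separation Δ, in ppm, gives kelvin as 409.0 − 36.54Δ − 21.85Δ². Take methanol's scale if another method matches its span within a kelvin or two. Not every laboratory finds this gap, so test your own probe.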